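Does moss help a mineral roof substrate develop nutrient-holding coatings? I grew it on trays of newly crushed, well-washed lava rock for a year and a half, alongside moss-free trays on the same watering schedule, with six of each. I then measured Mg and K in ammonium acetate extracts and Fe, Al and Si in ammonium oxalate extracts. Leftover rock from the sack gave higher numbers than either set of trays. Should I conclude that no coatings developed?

No, those numbers cannot settle it. Newly crushed volcanic rock can be unusually extractable however well you wash it. Broken surfaces and stuck-on dust are the suspected source, and prolonged watering depletes them. Tray minus sack is thus coating growth minus the fading of that initial reactivity, and the second term can win.

Your best comparison is moss trays against moss-free trays, since both were watered for eighteen months. Provided the extractions matched, work out moles per tray as (extract molarity − blank molarity) × litres of extract × dry rock mass in the tray / dry mass extracted. Report the difference between group means with its confidence interval as the relative effect of moss. Show the sack values too, and label everything acetate-extractable or oxalate-extractable.

To demonstrate coatings, image the grains and check whether the extracted elements occur in different proportions from those in the lava's glass and minerals. Until then, tray values are only upper bounds on coatings recoverable by these reagents. If you analysed runoff, give export minus inputs plus moss uptake separately as minimum nutrient release.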